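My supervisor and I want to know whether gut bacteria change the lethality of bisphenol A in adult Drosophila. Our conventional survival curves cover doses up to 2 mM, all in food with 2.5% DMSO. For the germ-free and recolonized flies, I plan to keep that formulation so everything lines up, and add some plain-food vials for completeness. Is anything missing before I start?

Lower the DMSO now. At 2.5%, it can kill germ-free flies while leaving conventional ones healthy, making bacteria appear to detoxify your compound. Your plain-food vials cannot give you back a spoiled dose curve. Aim for 0.25% and repeat the conventional series there. Your top dose needs 250 µL of 800 mM stock per 100 mL, so check that it dissolves. Evidence for this level is limited, so try it in germ-free flies first. Include vehicle and plain food in every condition, even recolonized flies, and reduce DMSO further if their survival differs.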